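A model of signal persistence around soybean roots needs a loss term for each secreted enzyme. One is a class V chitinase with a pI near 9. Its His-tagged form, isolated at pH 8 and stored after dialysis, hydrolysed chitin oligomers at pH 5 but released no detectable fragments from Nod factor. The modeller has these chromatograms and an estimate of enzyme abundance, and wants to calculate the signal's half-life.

Begin with what produces a peak. At low conversion, product is approximately P = t·f·[E]·kcat·[S]/(Km + [S]), where t is time and f is the fraction of enzyme surviving preparation. Both kinetic constants depend on substrate and pH. An absent peak can thus reflect inability, damaged protein or an unsuitable buffer. Chitin has its own constants and may still yield visible product, so it cannot justify setting Nod factor loss to zero.

It follows that survival and assay conditions must be addressed together. To protect f, extract cold at pH 7.5, immediately combine the eluate with an equal volume of glycerol, and neutralise with 500 mM sodium acetate, pH 4.0. Avoid the delay of dialysis by diluting fresh enzyme strongly into the assay. To address the constants, use 25 mM potassium phosphate at pH 7.0. This combination is no proven optimum, so also check pH 5 and 6.

If cleavage emerges, fit rates below 25% conversion from three purifications. Well below Km, this enzyme alone gives a half-life of ln(2)·Km/(kcat·[E]). Use constants measured at the modelled pH, and check the prediction against roots.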